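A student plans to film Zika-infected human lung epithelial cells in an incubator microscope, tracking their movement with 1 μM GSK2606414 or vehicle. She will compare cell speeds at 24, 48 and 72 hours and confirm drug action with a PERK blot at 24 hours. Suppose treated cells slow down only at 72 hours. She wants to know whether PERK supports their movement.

What does her blot miss?

In such cells, the drug also partially lowers IRE1α phosphorylation at 48 and 72 hours, having spared it at 24.

What should she add?

She should lyse sister wells at every analyzed time, read PERK's band shift, and compare phospho-IRE1α over total IRE1α between drug and vehicle, normalized to time-matched DMSO mock.

How should she report the slowing?

Crediting PERK requires blocked PERK with spared IRE1α. At 72 hours she should expect both phosphorylations to fall, and attribute the slowing to a treatment that lowers both.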